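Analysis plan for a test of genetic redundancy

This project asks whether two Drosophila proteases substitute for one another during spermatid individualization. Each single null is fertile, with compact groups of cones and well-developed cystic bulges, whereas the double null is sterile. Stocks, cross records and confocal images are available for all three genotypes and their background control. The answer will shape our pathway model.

The natural first move is to score both single nulls as normal and infer complete redundancy. However, either could be losing about half its cysts despite its fertility, cones and bulges. Cone passage does not ensure enclosure, and unaffected cysts still deliver sperm. Sterility could then reflect two partial defects combined. Such hidden losses are only sparsely documented, so we will measure them before modeling.

All four genotypes will undergo transmission electron microscopy, using several males aged two to four days. We will score central cysts with mature mitochondrial derivatives, estimating staging error from controls. Each cyst will receive one score for individual membranes around its spermatids and another for cytoplasm removal, yielding two defective fractions per male.

A single null will count as normal only if both fractions match controls within a prespecified margin. Partial failure will mean that the protease contributes without being absolutely required. We will assess overlap by comparing the double null with these measured baselines. We will also check mitochondrial differentiation and axonemal tubulin polyglycylation, since earlier abnormalities could make the failure secondary.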